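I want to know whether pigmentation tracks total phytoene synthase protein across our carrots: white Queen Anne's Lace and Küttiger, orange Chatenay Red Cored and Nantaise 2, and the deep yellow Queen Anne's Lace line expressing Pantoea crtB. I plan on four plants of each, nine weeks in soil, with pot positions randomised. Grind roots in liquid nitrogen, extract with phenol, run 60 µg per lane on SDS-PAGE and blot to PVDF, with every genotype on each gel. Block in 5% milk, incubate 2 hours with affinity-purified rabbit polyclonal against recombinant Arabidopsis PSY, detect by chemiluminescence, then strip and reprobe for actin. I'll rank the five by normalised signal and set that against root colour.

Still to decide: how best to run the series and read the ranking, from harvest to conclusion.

A blot reports only the protein that the antibody recognises, and a polyclonal against Arabidopsis PSY sees several epitopes conserved among plant PSYs. Could white and orange carrots differ enough in sequence to skew binding? That is unlikely, since they belong to one species, and a few allelic substitutions would leave most epitopes intact.

The crtB line is different. Bacterial CrtB catalyses the same reaction but shares only roughly 30% identity with plant PSY, so this antibody should detect it poorly or not at all. That lane will show essentially endogenous carrot PSY, probably near the white parent's level, despite the deep yellow root. Ranking all five would therefore undercount its total phytoene synthase and falsely suggest that colour is uncoupled from enzyme abundance.

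Harvest all plants together, take the same root segment, and save powder for measuring carotenoids by absorbance or HPLC. Run four gels, each carrying one plant per genotype, with a dilution series of pooled extract to confirm that PSY and actin signals are linear at 60 µg. Rank only the four non-transgenic carrots against pigment, treating overlapping replicates as ties.

Compare the crtB line separately with its parent, using an anti-CrtB antibody to confirm the extra enzyme. Signals from two antibodies cannot simply be added, so placing all five on one scale would require purified standards for each protein or targeted mass spectrometry with labelled peptides.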